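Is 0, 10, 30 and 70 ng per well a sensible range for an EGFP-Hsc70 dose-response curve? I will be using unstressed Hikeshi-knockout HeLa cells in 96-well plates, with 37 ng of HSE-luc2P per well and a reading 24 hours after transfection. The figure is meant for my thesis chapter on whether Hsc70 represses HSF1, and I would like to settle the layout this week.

The light in this assay comes from an enzyme that is both transcribed under HSF1 control and handled by HSP70 chaperones. Your knockouts start about three to four times brighter than wild type, and untargeted EGFP-Hsc70 will take them higher. It may stabilize the luciferase or increase HSF1-driven transcription. It fails to repress because Hsc70 needs a way into the nucleus, which Hikeshi normally supplies.

So change the construct before you tune the range. EGFP-Hsc70 with a nuclear localization signal brings the reporter down strongly as the dose goes up. Use your four doses for that version, and repeat them with untargeted and export-tagged Hsc70 to control for location. Expect both controls to raise the signal.

Seed 10,000 cells per well in 100 μl, transfect a day later, and top up every mix to 110 ng with control vector. Keep your 24-hour reading, and harvest sister wells for HSPA1A and DNAJB1 qPCR.

Build the figure around the nuclear series, and call it repression if those transcripts follow the luminescence down.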